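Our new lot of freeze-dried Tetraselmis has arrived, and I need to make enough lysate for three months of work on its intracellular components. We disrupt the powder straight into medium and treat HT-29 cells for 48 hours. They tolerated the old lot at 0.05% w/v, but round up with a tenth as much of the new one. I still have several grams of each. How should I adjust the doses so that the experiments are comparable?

Scaling the dose would deliver unequal amounts of algae, while the lots may differ mainly in dried-on growth medium. Remove that variable from both before lysis, because dissolved residue cannot be spun out afterwards.

1. Gently disperse 1 g of each lot in isotonic medium to 10 mL. Pellet as slowly as practical, save the supernatant and repeat. These two washes matter most.
2. Bring back to 10 mL, bead-homogenise at 4°C and verify breakage microscopically. Spin for 10 minutes at 200 × g and freeze aliquots at −70°C.
3. Treat this stock as 10% w/v. Test tenfold dilutions from 1% to 0.0001% against unwashed lysates, then narrow the steps. Use all 48 hours, since longer exposures may need lower doses.
4. Apply the supernatants at matching dilutions. If the second still harms cells, add a third wash.
5. Measure protein and pigment in every fraction, because leaky algae would give a deceptively mild extract.

Salts are a plausible but unproven cause. If the washed lots converge without depletion, use both at half the lower limit and confirm viability.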